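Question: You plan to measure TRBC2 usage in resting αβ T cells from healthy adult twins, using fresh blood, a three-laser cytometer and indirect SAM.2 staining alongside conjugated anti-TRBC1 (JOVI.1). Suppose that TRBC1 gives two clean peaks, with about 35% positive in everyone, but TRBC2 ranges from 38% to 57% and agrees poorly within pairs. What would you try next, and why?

Model answer: Two categories that should cover nearly every cell fail to add up to the whole. Such a gap often means that one label is too dim to lift all its targets above background, and a variable shortfall then imitates individual variation.

Nearly all healthy αβ T cells without TRBC1 carry TRBC2, so a little under 65% should stain. SAM.2 is probably missing some, and crediting the twins' disagreement to environment would be a mistake.

I would examine the reagent before recruiting more pairs, because anti-TRBC2 clones can give different counts on the same cells. Findings vary among laboratories, so I would test SAM.2 beside JX1.1 or KFNM in several donors, each with JOVI.1, gating live, single CD3+TCRγδ− lymphocytes. A valid dual stain should give two distinct clusters, about 1–2% double positives and at most about 3% double negatives. I would keep double negatives in the denominator, since rescaling to single positives still understates TRBC2.

Failing that, I would set a threshold in the TRBC1 valley and report 100 × TRBC1-negative αβ T cells / all αβ T cells as inferred usage. This is allowable only because these cells are healthy, resting and cleanly split. Patient samples would call for the validated dual stain.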